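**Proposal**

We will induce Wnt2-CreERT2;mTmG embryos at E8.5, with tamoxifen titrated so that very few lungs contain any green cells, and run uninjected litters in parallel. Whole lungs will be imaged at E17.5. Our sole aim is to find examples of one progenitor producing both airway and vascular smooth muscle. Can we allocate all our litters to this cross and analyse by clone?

**Review**

Spontaneous recombination is the obvious concern, and the uninjected litters already measure it.

I also paused over the many progenitors that will go unmarked. When a method reaches only part of a population, whatever the remainder produces can be mistakenly ruled out. With this driver, mTmG can mark less than a tenth as many cells as the dimmer R26R-EYFP, despite their shared locus, and can make capillary descendants seem absent. A fate catalogue would need both reporters compared.

However, that mistake requires an inference from missing label, and your claim rests on positive examples. A clone containing both muscle types is informative however many other progenitors were missed. Sparse recombination actually helps, by making two independent founders in one lung unlikely.

Put all the litters into the mTmG cross, score each clone for both cell types, and proceed as written.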